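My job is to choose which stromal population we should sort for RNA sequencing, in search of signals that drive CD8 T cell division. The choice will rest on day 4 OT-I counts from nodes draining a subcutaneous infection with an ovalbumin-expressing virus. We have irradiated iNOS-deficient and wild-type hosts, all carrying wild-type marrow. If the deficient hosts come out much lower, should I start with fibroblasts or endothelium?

Either choice assumes that the counts measure division. Yet these deficient hosts fail to trap lymphocytes, and their specific counts fall, whereas intact knockouts reach roughly double wild-type numbers on day 4. Poor recruitment or weak priming could explain the fall.

First I need uninfected mice for each chimera type, so I can compare infected-to-uninfected ratios of total node cells. I'll also check the effect's direction against unirradiated mice of both genotypes. If swelling fails, I'll call the stromal contribution unresolved, postpone sequencing and propose trying cell-specific deletion without irradiation.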